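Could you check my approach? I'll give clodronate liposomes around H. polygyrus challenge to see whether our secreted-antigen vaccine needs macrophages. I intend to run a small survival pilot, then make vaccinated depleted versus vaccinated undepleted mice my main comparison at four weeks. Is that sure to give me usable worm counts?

No. That comparison suits B6 CCR2 knockouts, where 200 larvae cause lethal gut bleeding in adjuvant-only animals while vaccinated ones survive. With clodronate, you can lose around two-thirds of the vaccinated mice too.

Include vaccinated and adjuvant-only depleted mice, undepleted littermates and uninfected depleted mice in your pilot. Illness in that last group implicates the treatment. Use humane endpoints through day 14, watching hardest on days 6–10. Proceed only if vaccinated depleted mice stay well. Small pilots miss less frequent deaths, so keep monitoring and publish survival alongside burdens.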